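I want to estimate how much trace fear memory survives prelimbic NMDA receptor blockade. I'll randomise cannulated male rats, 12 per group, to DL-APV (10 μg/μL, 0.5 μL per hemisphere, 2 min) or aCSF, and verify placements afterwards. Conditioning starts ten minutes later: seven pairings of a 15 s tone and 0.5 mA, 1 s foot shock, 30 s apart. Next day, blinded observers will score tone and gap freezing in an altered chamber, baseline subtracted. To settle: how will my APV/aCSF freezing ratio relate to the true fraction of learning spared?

Let's start with whether the block outlasts training. We deliver 5 μg, about 25 nmol, per side. Spread through a few microlitres, that gives several millimolar, roughly a hundred times a blocking concentration. Even with a rough clearance half-life of 15 to 30 minutes, we should cover a session of about 40 minutes, and the drug will be gone by testing. I take your 30 s to be the tone-to-shock gap.

Could APV just make the shock feel weaker? To explain a large deficit, it would have to make 0.5 mA feel close to the threshold for conditioning. Shock detection and its relay to the amygdala don't require prelimbic cortex, so that is unlikely. Spread into anterior cingulate cortex could dull aversiveness somewhat, but placements and shock reactions will help us spot that.

Next, does the readout saturate? If controls learned past the freezing ceiling, substantial losses would be hidden. However, a 30 s gap with a moderate shock is fairly weak training, and I would roughly expect 40 to 70% freezing against a ceiling near 90%. That leaves room to see a loss, and the altered chamber should keep the subtracted baseline small.

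We should therefore expect the ratio to track the memory spared reasonably well, as an approximate behavioural index. A ratio of 0.5 means about half the conditioned freezing survived, with a rough uncertainty of ±0.2, although freezing isn't a calibrated scale of associative strength. We can proceed as planned and report tone and gap ratios separately, treating them as overestimates if controls approach the ceiling.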